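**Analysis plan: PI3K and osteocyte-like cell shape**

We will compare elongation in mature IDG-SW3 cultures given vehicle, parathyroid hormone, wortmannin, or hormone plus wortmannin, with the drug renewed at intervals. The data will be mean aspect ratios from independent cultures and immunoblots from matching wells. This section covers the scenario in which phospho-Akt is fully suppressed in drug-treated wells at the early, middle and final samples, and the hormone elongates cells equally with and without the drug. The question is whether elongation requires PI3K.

The single inhibitor is sufficient for this scenario. Relying on one drug misleads when a block comes from an off-target, or when a lack of effect comes from failed inhibition. Those possibilities are why a requirement for PI3K is normally tested with two unrelated compounds, particularly in this line, where LY294002 and wortmannin disagree about elongation.

Neither possibility applies here. The response is intact, so there is no block to attribute to another target. Phospho-Akt stays suppressed through the final sample, so loss of wortmannin cannot explain why the cells elongate. A block by LY294002 would point to that compound's other actions and would leave our conclusion unchanged.

We will treat each independent culture as one replicate. For each, we will calculate the hormone-induced increase in aspect ratio with and without wortmannin, using the corresponding hormone-free wells as baselines. We will report the difference between those increases with its confidence interval, next to the time course of phospho-Akt relative to total Akt.

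We will then conclude that PI3K activity is not required for elongation under these conditions, and add no further inhibitor.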